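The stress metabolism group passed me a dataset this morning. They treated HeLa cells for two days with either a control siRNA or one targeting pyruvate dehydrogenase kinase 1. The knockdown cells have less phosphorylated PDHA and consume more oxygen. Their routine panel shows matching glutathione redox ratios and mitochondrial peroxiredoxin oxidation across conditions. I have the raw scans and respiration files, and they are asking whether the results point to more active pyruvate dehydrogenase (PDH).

A phospho-PDHA band reflects the balance between kinases that turn PDH off and phosphatases that turn it back on. Removing a kinase leaves more enzyme unphosphorylated, so more pyruvate can be oxidized and respiration may climb.

That reasoning can fail under peroxide, catalase inhibition or methylglyoxal. Oxidants can modify three cysteines on DLAT and slow the complex whatever the phosphate signal suggests, and peroxide can also lift respiration through glutamine. Labs have not all found the same thing, so with such treatments one should test it by measuring activity directly.

Here, though, the intervention is a kinase knockdown, and both redox measures match the control, including the mitochondrial one. The cause of that problem is absent, so I can do the ordinary analysis.

1. I will confirm that the kinase was depleted in each transfection, asking for the knockdown blot if it is not among the scans.

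2. I will subtract background from bands within the detector's linear range and calculate phosphorylated over total PDHA for every sample. This is the result that carries the conclusion.

3. I will compare total PDHA with the loading control, to be sure that the amount of enzyme has held steady.

4. I will normalize oxygen consumption to cell number or protein, because two days of knockdown could alter growth.

5. I will average technical replicates, pair each knockdown with its own control, and plot the changes across independent transfections with confidence intervals.

There is no call for PEG-maleimide blots, antioxidant rescue or DLAT replacement. If the differences survive normalization, my reply will read: "Kinase knockdown decreased inhibitory PDHA phosphorylation and increased respiration, supporting greater PDH activity." Any fold change I quote will be labeled as phosphorylation or respiration, since those are the quantities they measured.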